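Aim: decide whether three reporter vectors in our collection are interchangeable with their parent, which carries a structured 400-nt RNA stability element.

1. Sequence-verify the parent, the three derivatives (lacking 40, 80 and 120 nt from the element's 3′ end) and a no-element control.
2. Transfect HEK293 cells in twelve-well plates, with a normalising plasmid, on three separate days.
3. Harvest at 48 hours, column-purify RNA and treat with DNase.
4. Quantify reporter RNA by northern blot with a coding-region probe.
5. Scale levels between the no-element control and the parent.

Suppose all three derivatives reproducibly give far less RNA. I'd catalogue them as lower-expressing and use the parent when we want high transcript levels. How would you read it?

We are asking whether these vectors deliver as much transcript as their parent, so let's look for ways a deletion could weaken the band without lowering the amount of RNA. The obvious one is loss of the probe's target, but our probe recognises the coding region, which every construct shares. Strong folding can bias reverse transcription, but a standard denaturing northern unfolds the RNA and involves no such step.

Could trimming the element change how the RNA is recovered? Some structured elements control 3′ end formation or substitute for a poly(A) tail, which would matter if we selected RNA with oligo(dT). Ordinary column purification doesn't depend on a tail, and all these reporter transcripts should be well above its size cutoff. The deletions are also too small to change transfer much, while substantial readthrough or altered processing would tend to appear as shifted bands or smears.

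Delivery is the other candidate. The normalising plasmid accounts for transfection differences, and DNase treatment plus size separation makes plasmid DNA an unlikely source of signal. Scaling between the no-element control and the parent would be unstable if those two were similar, but we would see that on the blot, and the direct comparison with the parent would still stand.

All three deletions giving low levels is physically reasonable, since removing the last 40 nucleotides could disrupt a fold on which the whole element depends. We couldn't say from one harvest whether faster decay, poorer processing or reduced transcription was responsible. However, the catalogue entry makes no claim about mechanism, and any of those causes would lead us to choose the same vector.

I would go ahead as planned, cataloguing the derivatives as lower-expressing and using the parent for high transcript levels. I'm fairly confident that the risk of a misleading result is low for RNA abundance in HEK293 cells under these conditions.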